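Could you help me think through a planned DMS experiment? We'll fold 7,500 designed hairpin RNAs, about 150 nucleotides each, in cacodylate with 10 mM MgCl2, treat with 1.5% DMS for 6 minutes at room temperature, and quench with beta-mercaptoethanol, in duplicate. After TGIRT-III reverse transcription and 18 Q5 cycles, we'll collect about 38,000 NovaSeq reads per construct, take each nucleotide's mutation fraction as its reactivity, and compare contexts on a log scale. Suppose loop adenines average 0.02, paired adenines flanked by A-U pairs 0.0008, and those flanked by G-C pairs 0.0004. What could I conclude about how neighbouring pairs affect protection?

Let's turn the fractions into counts. At 38,000 reads, a loop adenine gives about 760 mutations, an A-U-flanked adenine 30, and a G-C-flanked adenine 15. Averaged over thousands of sites, 30 and 15 are easily distinguished, so we need to ask what produced them.

We can check the chemistry first. DMS at 1.5% is about 160 mM, far above the RNA concentration. If we have a few dozen exposed adenines and cytosines reacting at up to 2% each, we get roughly one hit per molecule or fewer, so saturation is not a concern.

Now we put the errors beside the signal, all as rough rates per base. Q5 over 18 cycles contributes about 0.00001, which is negligible. But TGIRT-III can contribute 0.0001 to 0.001, and NovaSeq a similar amount depending on filtering, with template synthesis and transcription adding more. Our paired values, 0.0004 and 0.0008, sit inside that range, and we have no untreated sample to subtract. The loop value is comfortably above it.

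How much would that matter? With a shared background of 0.0003, the true signals would be 0.0001 and 0.0005, a fivefold difference. With backgrounds of 0.00035 and 0.00075 in the two contexts, there would be no difference. Copying and sequencing errors do depend on neighbouring bases, which is exactly what we are varying. Duplicates reproduce that bias, and a log scale makes this tiny absolute gap look substantial.

So we can conclude that paired adenines are strongly protected, by at least roughly 25 to 50 times relative to loops. Greater protection by G-C neighbours is physically sensible, but these numbers establish neither that nor a twofold effect. We should process a no-DMS library identically, subtract it by position, and treat values indistinguishable from background as limits. A residual context difference that grows with DMS dose would support a real effect of neighbouring pairs.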